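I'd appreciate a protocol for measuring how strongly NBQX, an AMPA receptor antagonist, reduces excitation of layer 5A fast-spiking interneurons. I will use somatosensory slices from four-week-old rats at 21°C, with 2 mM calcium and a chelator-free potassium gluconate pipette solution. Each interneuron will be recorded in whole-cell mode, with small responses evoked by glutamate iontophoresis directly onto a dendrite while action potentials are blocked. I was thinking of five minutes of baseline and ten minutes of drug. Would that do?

The standard approach is to divide the response in drug by an early baseline, and it misleads when the response grows unaided. That happens in rat somatosensory slices when a layer 5A pyramidal cell is patched to drive a fast-spiking interneuron. Responses roughly double in 20–30 minutes and the second of two responses shrinks relative to the first, although layer 2/3 pairs generally stay level. Those layer 5A pairs need untreated recordings, early measurement of initial properties, and drug tests at matched times after the plateau.

That growth, however, comes from the recorded presynaptic cell releasing more transmitter. Your glutamate comes from a pipette, and no presynaptic cell is being recorded or driven. Your short baseline is appropriate, so proceed as follows.

1. Break into the interneuron, confirm its fast-spiking pattern before blocking action potentials, and note the access resistance.

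2. Position the glutamate pipette beside a dendrite and set a retaining current to prevent leakage. Adjust a brief ejection pulse to give a response of a few millivolts, then leave the position and settings alone.

3. Deliver one pulse every 15 seconds for five minutes, keeping the membrane potential near −70 mV. Average these responses for your baseline.

4. Perfuse NBQX for ten minutes at the same pulse rate. Average the last two minutes, once the block has settled.

5. Wash out the drug and follow recovery, which can be slow in slices.

6. Apply your normal quality criteria, such as excluding cells whose access resistance changes by more than 15%.

7. Calculate percentage inhibition for each cell as 100 × (1 − drug response/baseline response). Use a fresh slice for each application, and report the numbers of cells and animals.

Keep your schedule and switch to NBQX at the end of the five-minute baseline.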